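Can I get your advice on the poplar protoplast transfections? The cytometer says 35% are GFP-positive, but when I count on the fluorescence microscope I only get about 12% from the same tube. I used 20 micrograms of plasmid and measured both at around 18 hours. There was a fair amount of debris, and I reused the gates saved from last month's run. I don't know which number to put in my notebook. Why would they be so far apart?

My best bet is that the old gates are counting debris and autofluorescent dying cells as GFP-positive. Record both numbers with their methods, but treat 35% as unverified. Your DNA amount and timing are reasonable and wouldn't explain a gap within one tube.

I'd check these in order:

1. The gates may no longer fit, because background changes between preparations. Run mock-transfected protoplasts from the same batch, select intact single cells by scatter and, if leaf-derived, chlorophyll, then set the GFP gate to include under 0.5% of the mock. Plot green against orange fluorescence, where autofluorescence tends to lie on a diagonal and GFP sits off it.
2. The microscope may be missing dim cells. Count from camera images at a fixed exposure, using the mock to set the threshold.
3. The totals may include different cells. Count at least 200 round, intact protoplasts in fields chosen under brightfield, and exclude dead cells in both methods with propidium iodide.

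You can regate the existing file today. If the result drops towards 12%, debris was probably responsible. If a clean population remains near 35% and a fresh mock is negative, trust the cytometer. Should they still disagree, sort some positives and look at them, if you have a sorter.

Mix gently just before each measurement, since protoplasts settle quickly.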